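Seeing the thiourea disappear in an iodine-driven guanidine synthesis, I'd have assumed that the coupling had worked. According to today's reading, I could be wrong. The base, tetramethylpiperidine, competes with the intended amine for the intermediate, so some starting material ends up as adducts of the base.

I also read about yeast mismatch repair in a tube. Adding the mismatch sensor can almost erase the product that the polymerase makes alone. The sensor isn't a poison, and may simply be taking the sliding clamp that both use. In each case, an ordinary participant suppresses another by apparently claiming a shared resource.

That bears on my next job.

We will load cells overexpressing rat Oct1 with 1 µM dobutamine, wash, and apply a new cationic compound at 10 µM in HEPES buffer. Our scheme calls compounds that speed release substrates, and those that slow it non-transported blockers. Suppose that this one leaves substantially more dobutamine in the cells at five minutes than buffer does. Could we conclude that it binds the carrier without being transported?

The scheme forgets that a legitimate user of limited machinery can also keep others from using it. The carrier is my intermediate or clamp, and the new compound is my base or sensor. If transported, it might gather in the cytosol and compete with outgoing dobutamine. It would look like a blocker, and we'd wrongly record that it doesn't enter by Oct1.

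So I couldn't conclude that. With human OCT1, the substrate sumatriptan roughly doubles dobutamine retention within two minutes, possibly from inside, and does so well below its uptake Km. Neither low outside occupancy nor absent uptake inhibition rules this out. For the rat protein it remains a suspicion. I'll measure the compound itself in Oct1 and empty-vector cells, where a substrate should show extra uptake with Oct1. I'll also repeat the efflux in both lines at zero, 30 seconds, and 2, 5 and 10 minutes before assigning any label.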